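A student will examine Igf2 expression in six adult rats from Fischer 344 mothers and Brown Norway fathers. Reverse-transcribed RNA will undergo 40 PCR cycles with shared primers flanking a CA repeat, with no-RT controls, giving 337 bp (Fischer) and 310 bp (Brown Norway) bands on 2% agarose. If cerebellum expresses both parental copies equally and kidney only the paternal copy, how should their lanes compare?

The CA repeat differs in length between the two strains and is carried into the Igf2 transcript. One primer pair therefore copies cDNA from both alleles, and the size of each product identifies the chromosome it came from. In this cross the mothers are Fischer 344, so the 337 bp product is maternal. The fathers are Brown Norway, so the 310 bp product is paternal. Every animal carries both alleles in every tissue, but only those transcribed contribute to the cDNA. A well-run 2% agarose gel can separate the 27 bp difference.

Since strain stands in for parent, could a strain advantage distort the comparison? To erase a band, one allele would have to amplify far better than the other. Here they share primers, compete in the same tube and differ in length by less than a tenth. The shorter product may gain a little over 40 cycles, but that would alter relative brightness without removing the longer one, and the same bias would apply to both tissues. A strain difference in expression is what a reciprocal cross would address if the pattern were unknown. Here the expression of each copy is given, so it does not affect the prediction.

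Each cerebellum lane should show two bands, at 337 bp and 310 bp, of roughly similar intensity. Each kidney lane should show a single band at 310 bp, level with the lower cerebellar band, and nothing at 337 bp. The pattern should repeat in all six rats, and the no-RT lanes should be empty, confirming that the products come from RNA. The distinguishing feature is the upper, maternal band, which is present in cerebellum and absent from kidney.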